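Dear colleague,

Proboscis extension tests are intended to tell us which odours in a blend a bee has learnt best. At training strength, all may score alike, probably because even a poor memory then triggers the reflex. Weaker odours separate them. Differences tend to show only when the response is difficult to produce.

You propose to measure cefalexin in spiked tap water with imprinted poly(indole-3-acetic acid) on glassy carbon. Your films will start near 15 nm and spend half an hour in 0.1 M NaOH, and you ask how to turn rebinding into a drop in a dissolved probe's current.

Your response, too, could come so easily that weakening its source changes nothing. Access through the film resembles the bee's memory, and a facile probe the strong odour. Cefalexin could reduce access while the current holds, and you would call contaminated water clean.

You must make the task harder by your choice of probe, since dilution mainly shrinks the peak. Ferrocenedimethanol and hexaammineruthenium, though blocked at first, are scarcely hindered once the template is out. Take ferricyanide, whose suppression by this anionic film makes it look unpromising. Use 10 mM in pH 7.4 phosphate, check that the extracted peak remains clearly below bare, and measure its fractional fall after 30 minutes in probe-free sample, alongside non-imprinted controls.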